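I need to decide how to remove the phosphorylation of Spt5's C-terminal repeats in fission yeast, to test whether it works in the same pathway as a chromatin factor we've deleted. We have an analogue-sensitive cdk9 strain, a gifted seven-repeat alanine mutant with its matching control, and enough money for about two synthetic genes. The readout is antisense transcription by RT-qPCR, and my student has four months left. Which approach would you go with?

I'd order an alanine mutant with the native 18 repeats and a matching wild-type construct now, for the endogenous locus. Vary the codons between repeats, and allow two months for synthesis and integration. The gifted allele's shortening is an extra mutation that can make factors in one pathway look synergistic, even when the seven-repeat control looks normal. That may not happen with your factor and readout, but you need the full-length double to know. Cdk9 has other substrates, including Rpb1, so inhibiting it can't by itself assign an effect to Spt5.

While you wait, cross both gifted strains to your deletion and pilot the qPCR. Sequence all the alleles, checking repeat number and that the mutants change the Cdk9 site, Thr1, in every repeat. Compare control and mutant at both lengths, each with and without the deletion, alongside your original wild type and deletion. Keep three independent isolates per genotype. Crosses and genotyping take about a month, so save time by integrating the new constructs directly into both backgrounds.

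Choose three to five loci where the deletion gives a clear signal. Use DNase-treated RNA from mid-log cultures, strand-specific RT primers, and two stable reference transcripts. Include no-RT and no-primer controls, because self-priming can masquerade as antisense. Actinomycin D at about 6 µg/ml in the RT reduces spurious second-strand synthesis.

Assign the pathway from the full-length strains. If both singles raise antisense and the double is no worse than the stronger one, that supports a shared pathway, provided the signal hasn't hit a ceiling. A double exceeding the combined single effects suggests parallel contributions, but if that happens only with seven repeats, array length is buffering the combined defect. Analyse the interaction separately at each length on the Ct scale, so that your expectation for independence is multiplicative. If the constructs arrive too late, report the seven-repeat results and leave the pathway assignment open.

Use the cdk9 strain as supporting evidence, or as the main approach if the full-length double is very sick. Start with 10 to 20 µM 3-MB-PP1 for one to two hours, with DMSO and inhibitor-treated wild-type controls, and confirm loss of Spt5 phosphorylation by western if you can get the antibody.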